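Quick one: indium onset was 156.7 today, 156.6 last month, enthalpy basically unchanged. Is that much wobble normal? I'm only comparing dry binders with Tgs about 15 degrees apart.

Yes, that's normal. Indium melts at 156.6 °C, and a 0.1 °C shift can come from pan placement or thermal contact alone. Typical acceptance limits are about ±0.3 to 0.5 °C on onset and ±2% on enthalpy, so there's no need to recalibrate unless your lab's limits are tighter. It is negligible against a 15 degree Tg difference.

Go ahead with the binders, using the same heating rate and reading each midpoint on the second heat, since residual moisture and thermal history move Tg far more than this.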